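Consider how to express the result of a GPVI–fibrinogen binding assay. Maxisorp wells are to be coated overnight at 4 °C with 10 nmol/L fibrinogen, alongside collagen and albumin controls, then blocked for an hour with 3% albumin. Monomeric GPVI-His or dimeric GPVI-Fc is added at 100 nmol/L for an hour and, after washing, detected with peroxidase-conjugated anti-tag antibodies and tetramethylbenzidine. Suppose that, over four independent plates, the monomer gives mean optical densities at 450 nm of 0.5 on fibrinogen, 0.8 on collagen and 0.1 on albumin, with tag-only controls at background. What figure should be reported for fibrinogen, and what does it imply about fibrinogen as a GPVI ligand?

I'll follow the fibrinogen first. At 10 nmol/L it is about 3.4 µg/mL, an ordinary coating concentration. Some sticks, the rest is washed away, and albumin covers the remaining plastic. Could adsorption create a GPVI site? Fibrinogen does spread on surfaces and expose some hidden epitopes. To explain the whole signal, though, the plastic would have to create binding where none existed, when much of the molecule, including its flexible αC regions, is already accessible. I think altered density and presentation are more likely to change the signal's size than to invent the interaction. Surface-bound fibrinogen is also a form that platelets really encounter.

Next comes the GPVI, which can bind fibrinogen, stick to the blocked surface or stay in solution. The albumin wells put nonspecific retention and detection background at 0.1, only a fifth of the fibrinogen signal, and the tag-only controls argue against binding through the tag. With the monomer, Fc-driven avidity cannot be the explanation either.

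During washing and antibody incubation, some bound GPVI dissociates and is discarded, so only the retained portion generates colour. That loss could be substantial for a weak interaction, but it would reduce the signal and cannot account for a positive result. It may differ between collagen and fibrinogen, as may the number of coated sites, so I can't turn their ratio into relative affinity.

I would report an albumin-corrected optical density at 450 nm of 0.4 for 100 nmol/L monomeric GPVI, subtracting within each plate and giving the spread across the four. Collagen gives 0.7, so fibrinogen can also be expressed as about 57% of the corrected collagen signal. This supports fibrinogen as a GPVI ligand, recognised in immobilised form without engineered receptor dimerisation. Its affinity, binding in solution and ability to trigger signalling would each need separate measurements.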